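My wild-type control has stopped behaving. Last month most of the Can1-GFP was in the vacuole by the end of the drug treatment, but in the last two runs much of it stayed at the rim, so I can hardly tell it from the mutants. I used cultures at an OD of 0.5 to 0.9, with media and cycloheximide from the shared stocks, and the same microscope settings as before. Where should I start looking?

Start with the shared cycloheximide, since a weak or wrongly made stock best explains two sudden failures. Make your own at 10 mg/ml, freeze aliquots and use your usual dose, typically 50 µg/ml.

Next comes the state of the cultures. An OD of 0.9 is high for this assay, and as nutrients run down, TORC1 activity falls and Can1 becomes harder to remove. Keep cells growing exponentially for at least three doublings and treat at 0.3 to 0.5. The third suspect is the medium, because a different nitrogen source or amino acid mix changes the response. Ask whether a new batch appeared, and make your own to last month's recipe.

One experiment should separate these. Grow wild type to OD 0.4 in shared and fresh medium, and give each old drug, new drug or solvent. Add an OD 0.9 culture in fresh medium with new drug. Image hourly for three hours, keeping the cultures shaking at 30°C, since cooling slows endocytosis. Follow the OD too, because continued doubling exposes a bad drug stock.

If even the all-fresh, low-density sample fails, restreak from the freezer and test three colonies, as the working plate may be old or mixed up with a mutant. Streak it today to save time, and repeat the mutant comparisons from both failed runs.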